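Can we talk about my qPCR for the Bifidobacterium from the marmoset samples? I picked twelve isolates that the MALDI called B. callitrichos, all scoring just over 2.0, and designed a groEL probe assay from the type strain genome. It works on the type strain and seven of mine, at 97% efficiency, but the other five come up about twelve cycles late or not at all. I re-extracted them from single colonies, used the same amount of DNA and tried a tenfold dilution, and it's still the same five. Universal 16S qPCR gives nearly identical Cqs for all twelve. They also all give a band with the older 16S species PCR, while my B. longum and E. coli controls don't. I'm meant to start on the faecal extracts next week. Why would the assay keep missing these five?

Most likely those five are a related species, or a divergent lineage, with groEL mismatches under your primers or probe. Your checks effectively exclude poor DNA and inhibition.

Marmosets carry many bifidobacteria poorly covered by MALDI libraries. A close relative with no entry can share enough peaks to score over 2.0, and can pass the 16S species PCR while distant controls like yours fail. This varies by genus and library, so check which relatives yours includes, and treat all twelve as Bifidobacterium sp. until sequenced.

1. Run the qPCR products on a gel. Strong bands from the five implicate the probe, while weak or absent bands implicate the primers.
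2. Sanger sequence groEL from all twelve using flanking primers, and compare with marmoset Bifidobacterium type strains.
3. If the five are another species, keep them as exclusion controls and tighten the assay against late amplification. If they're B. callitrichos, redesign around sites conserved across all twelve.

If identity stays ambiguous, use genome ANI (species boundary 95 to 96%). Hold the faecal extracts until this is settled.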